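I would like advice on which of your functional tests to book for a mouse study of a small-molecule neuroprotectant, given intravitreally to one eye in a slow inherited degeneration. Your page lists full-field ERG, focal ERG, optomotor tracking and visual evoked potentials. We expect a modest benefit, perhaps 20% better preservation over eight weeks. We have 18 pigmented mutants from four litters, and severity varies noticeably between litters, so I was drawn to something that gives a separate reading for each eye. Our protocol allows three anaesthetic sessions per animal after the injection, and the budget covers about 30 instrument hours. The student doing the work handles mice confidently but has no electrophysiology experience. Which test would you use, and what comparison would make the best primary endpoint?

I'd book full-field ERG. It records both eyes together, suits a retina-wide degeneration, and is readily learned by a confident mouse handler. Make the primary endpoint the treated to fellow eye ratio of dark-adapted b-wave amplitude at eight weeks, at one prespecified flash strength, analysed on a log scale and adjusted for baseline. Pairing removes most of the litter variation. Use the light-adapted response instead if the disease mainly affects cones.

At about 30 minutes per mouse, pre-injection and week eight recordings take 18 hours. That leaves four for supervised practice and eight for setup and repeats, comfortably within your anaesthetic limit. Dark-adapt overnight, hold body temperature at 37°C, randomise the treated side, mask the student, and give the fellow eye vehicle if permitted.

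Eighteen pairs gives roughly 80% power for a 20% difference if the standard deviation of the between-eye difference is about 25%, which your baseline will help check. If you mean 20% less decline, the difference will be much smaller, so add outer nuclear layer histology. Drug reaching the fellow eye would also narrow the gap.

Optomotor tracking is the best secondary test, since it reads each eye without anaesthesia, though it may change little in early disease. Focal ERG is preferable only for localised rescue, and evoked potentials for ganglion cell or optic nerve disease.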